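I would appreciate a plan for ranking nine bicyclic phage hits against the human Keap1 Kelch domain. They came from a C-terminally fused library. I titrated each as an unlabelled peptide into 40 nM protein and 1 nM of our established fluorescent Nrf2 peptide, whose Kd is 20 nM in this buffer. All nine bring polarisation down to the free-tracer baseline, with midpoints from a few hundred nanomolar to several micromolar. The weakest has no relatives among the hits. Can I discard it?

A binding measurement describes the exact molecule that was tested. That causes trouble when a hit is judged only as a dye conjugate, since dye can weaken binding even at the terminus that carried phage. Your nine hits went in unlabelled. The only dye is on the shared tracer, whose own Kd already includes any effect of its label. You can use an ordinary competition analysis.

1. Convert polarisation to anisotropy, then to the fraction of tracer bound, using free and saturated tracer controls. Correct for any change in brightness on binding.

2. Confirm the starting occupancy. Your concentrations should give about two-thirds bound, within the useful range of 50–80%.

3. Fit the full competitive equilibrium. With total protein R, total tracer L and total competitor I, solve R = r + Lr/(Kd + r) + Ir/(Ki + r) for free protein r at each point. The predicted fraction of tracer bound is r/(Kd + r). Hold Kd at 20 nM and fit Ki. Avoid the shortcut Ki = IC50/(1 + L/Kd), which neglects depletion.

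4. Inspect the residuals and replicate agreement, and treat peptides whose values are indistinguishable as tied. Midpoints bunched near the protein concentration would call for surface plasmon resonance, but yours are well above 40 nM. Every hit also displaces the tracer fully, so you have no failed displacement to explain.

5. Rank by Ki and advance the tightest binders.

So yes, discard the weakest if the fit leaves it clearly at the bottom. Having no relatives does not rescue a peptide that is weak in its unlabelled form, and multivalent display does let such binders through. Ordering versions labelled at each end would add nothing to this ranking. If you later attach a dye or other cargo to a winner, measure that new molecule's affinity then.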